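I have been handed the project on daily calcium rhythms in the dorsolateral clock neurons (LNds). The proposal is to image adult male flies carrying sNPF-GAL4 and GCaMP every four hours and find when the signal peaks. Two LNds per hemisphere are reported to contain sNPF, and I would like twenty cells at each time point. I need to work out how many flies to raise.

I cannot assume four cells per fly. One sNPF-GAL4 line, and possibly others, labels under half an LNd per male hemisphere on average, even with a strong, antibody-stained reporter. I could end up crediting LNds with some neighboring cell's rhythm.

I will cross our driver to 40xUAS-mCD8::GFP, fix about five male brains at zeitgeber time 20, and stain for GFP and Timeless. Timeless identifies the LNds, and I will score GFP within them. If that count is usable and holds with GCaMP, it sets my fly numbers. If it is near zero, I will test another driver first.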